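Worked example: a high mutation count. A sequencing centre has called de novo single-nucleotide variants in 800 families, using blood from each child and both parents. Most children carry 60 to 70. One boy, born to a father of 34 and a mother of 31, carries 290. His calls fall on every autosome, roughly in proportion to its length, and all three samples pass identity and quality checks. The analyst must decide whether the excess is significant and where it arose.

The telling detail is that the calls track chromosome length. An extreme count can be false when a clone with a deletion takes over a parent's blood, because variants transmitted on the deleted haplotype then seem new in the child. Such calls crowd into one region, where that parent has lost heterozygosity. A regional loss cannot scatter calls over every autosome, so nothing needs masking here and the ordinary analysis applies.

First, fit a negative binomial regression with an identity link to all the families: expected count = b0 + b1 × paternal age + b2 × maternal age. Test the studentized residuals against a t distribution with N − 3 degrees of freedom at P < 0.05/N. For 800 families, that means 797 degrees of freedom and a threshold of 0.0000625.

Second, remove any other trios whose counts reflect poor data or artifacts, and refit. Extreme false counts distort the model and can conceal real outliers. The boy has more than four times the usual number, which parents of these ages would not explain.

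Third, phase as many of his variants as possible. Normally about 77% are paternal, so compare his paternal share with 0.77 using a binomial test. Plot his allele fractions as well.

Fourth, read those results together. A significant excess from one parent, with fractions near 0.5, suggests an origin in that parent's germline. In that case, examine the mutational signatures, ask about chemotherapy before conception, and search that parent's genome for biallelic DNA repair defects. Roughly equal numbers on the two parental haplotypes, with a surplus of fractions below 0.4, instead suggest mutation after fertilization, possibly in a clone in the boy's own blood.

The analyst can therefore carry all 290 calls forward and let phase and allele fraction indicate their source.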